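A tool aimed at a whole population usually reaches only part of it, and conclusions go wrong when the remainder is forgotten.

Human neural progenitors grafted into mouse brain, for example, can switch off their fluorescent marker as they become neurons. Recording only from glowing cells then leaves out part of the graft, and may make it seem less mature than it is.

Likewise, a fly genetic driver named for the peptide sNPF ought to label the neurons containing that peptide. It rarely marks those of the circadian clock, possibly because it copies only some of the gene's regulation. In both cases, coverage has to be counted.

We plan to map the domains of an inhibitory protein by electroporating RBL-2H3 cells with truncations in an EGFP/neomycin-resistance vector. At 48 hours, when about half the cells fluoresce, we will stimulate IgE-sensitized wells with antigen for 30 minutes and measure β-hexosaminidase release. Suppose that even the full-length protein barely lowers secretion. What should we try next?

Here too, the treatment touches fewer cells than the conclusion covers. When output is pooled, untouched cells go on working and pull the result toward normal. The plasmid corresponds to the marker or driver, and the untransfected cells to the missed neurons. A 40% inhibition would appear as about 20%, and a partly active truncation could be dismissed as inactive. Unlike the neurons, these missed cells contribute to the measurement, so it helps to remove them.

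Although making a stable line takes a week or more, one day of G418 can raise the expressing fraction of RBL-2H3 cells from about half to nearly 90%. Electroporate twice the usual number, allow 24 hours of drug-free recovery, and apply 0.6 mg/ml G418 until 48 hours. Treat the empty-vector control identically. Wash away dead cells, confirm enrichment by flow cytometry, and retest the full-length protein on equal numbers of viable survivors before ranking the truncations.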